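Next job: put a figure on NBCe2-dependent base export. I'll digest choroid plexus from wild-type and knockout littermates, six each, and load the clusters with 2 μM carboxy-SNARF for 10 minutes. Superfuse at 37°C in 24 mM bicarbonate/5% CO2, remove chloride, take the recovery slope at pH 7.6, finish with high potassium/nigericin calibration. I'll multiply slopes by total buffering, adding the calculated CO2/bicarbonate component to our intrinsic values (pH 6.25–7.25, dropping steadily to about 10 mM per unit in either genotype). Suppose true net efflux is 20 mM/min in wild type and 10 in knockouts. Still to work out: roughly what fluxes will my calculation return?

Flux is slope multiplied by total buffering, so the calculation should return about 20 and 10 mM/min, provided that the buffering value is right at pH 7.6.

That pH lies 0.35 units beyond our intrinsic measurements, so the extrapolation needs sizing. With 24 mM bicarbonate outside at pH 7.4 and CO2 equilibrated across the membrane, intracellular bicarbonate at pH 7.6 is about 38 mM. Superfusion makes this an open system, and the plexus is rich in carbonic anhydrase, so the CO2/bicarbonate component is 2.3 × 38, or roughly 88 mM per pH unit. Adding an intrinsic value of 10 gives about 98, and the slopes should be near 0.20 and 0.10 pH units per minute.

Intrinsic buffering is thus only about a tenth of the total. If it actually fell to zero, I would overestimate flux by about 11%. If it doubled to 20, against its downward trend, I would underestimate by about 9%. A serious error would need a several-fold rise over that short interval, which nothing in the curve suggests. Both genotypes have similar intrinsic values and are read at the same pH, so any small error also cancels in their ratio.

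The extrapolation is harmless here. I should get roughly 20 mM/min in wild type and 10 in knockouts, putting NBCe2-dependent export at about 10 mM/min, or half the total.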